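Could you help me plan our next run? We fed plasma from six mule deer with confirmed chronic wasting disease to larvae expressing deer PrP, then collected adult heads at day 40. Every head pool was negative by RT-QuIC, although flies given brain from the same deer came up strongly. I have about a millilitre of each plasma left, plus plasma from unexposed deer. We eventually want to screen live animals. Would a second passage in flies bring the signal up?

Probably not. Brain produces both seeding and illness in these flies, but blood produces illness without detectable seeding, even after another passage. Whether blood prions are too scarce or propagate differently is unresolved. Your plasma may well be active, so rerun it and measure the living flies.

1. Set up PrP larvae and non-PrP larvae carrying the same driver. The second line reveals ordinary plasma toxicity.
2. Give each line buffer, uninfected plasma and infected plasma, matching anticoagulant and storage. Keep some of your confirmed plasma as a future positive control, since spiking with brain would only show that brain works.
3. Dilute plasma 1:100 in buffered saline and add 250 microlitres to food containing third-instar larvae. Transfer emerging adults to clean food at 25 °C.
4. Keep three vials of 15 age-matched, mated females per condition. As they age, repeatedly tap them down and count those in fixed top and bottom zones after a fixed interval.
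5. Calculate (N + top − bottom)/(2N), where N is all flies in the vial, and fit each vial's slope against age.
6. Log deaths three times weekly and compare with uninfected plasma by log-rank test.
7. Call a presumptive positive when decline is significantly faster than with uninfected plasma in PrP flies only. Earlier death strengthens the call, and negative head RT-QuIC cannot cancel it. Report no effect as not detected. Repeat if controls fail, climbing and survival disagree, or both lines suffer.
8. For corroboration, feed day-40 head homogenate to fresh PrP larvae. The climbing defect should pass on from PrP flies but not from non-PrP flies, which controls for carryover.

The evidence rests on few donors, and the toxicity is not formally proved to be prions. Before screening, set your minimum slope difference and follow-up period with known donors, then test that rule on separate blinded samples. Expect weaker effects early in infection, and confirm positives independently in the deer.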